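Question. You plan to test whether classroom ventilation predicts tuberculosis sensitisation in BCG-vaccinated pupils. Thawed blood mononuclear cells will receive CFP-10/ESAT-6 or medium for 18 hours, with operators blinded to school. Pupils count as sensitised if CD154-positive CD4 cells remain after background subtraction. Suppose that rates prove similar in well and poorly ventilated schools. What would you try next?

Model answer. BCG cross-reactivity would not explain it, as the vaccine contains neither antigen. The weaker link is an outcome never shown to distinguish affected from unaffected people. A corrected signal still contains sampling noise and any non-specific effect of treatment, and false positives scattered across two groups make them look alike. Here, unsensitised pupils scored positive by CD154 could hide a real benefit of ventilation.

Used alone after overnight stimulation, CD154 can greatly inflate sensitisation rates, appearing even in many people with a negative interferon-gamma release assay (IGRA). This is unexplained, and reports conflict, so test it locally with IGRA-negative and IGRA-positive pupils.

Before recruiting more schools, stimulate spare vials and stain IFN-γ, TNF and IL-2 alongside CD154. Reclassify pupils on CD4 cells expressing any cytokine. Require a frequency at least three times the medium well's, together with a one-sided Fisher's exact test passing a Benjamini–Hochberg false discovery rate of 0.01. Then repeat the ventilation comparison.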